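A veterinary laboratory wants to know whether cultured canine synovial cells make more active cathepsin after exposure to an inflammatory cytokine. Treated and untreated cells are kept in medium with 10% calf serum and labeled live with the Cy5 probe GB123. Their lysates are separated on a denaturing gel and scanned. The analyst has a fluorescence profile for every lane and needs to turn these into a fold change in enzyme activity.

Start from where the dye goes. Some probe reacts through its warhead with active cathepsins, giving signal C at roughly 24–35 kDa. Some associates with serum albumin without needing the warhead, giving signal A near 66 kDa. Because that association survives SDS-PAGE, a lane contains approximately C + A.

The ratio of lane totals is therefore (C₁ + A₁)/(C₀ + A₀), where 1 means treated and 0 means untreated. Similar albumin carryover pulls this ratio toward one, and unequal carryover can invent a difference.

Two controls separate the terms. The nonreactive amide GB125 should give strong A without C. One hour of pretreatment with 50 µM JPM-OEt should remove most of C and leave A. Select bands that the inhibitor suppresses and the amide fails to label, subtract local background, correct for loading, and calculate C₁/C₀ for each band.

Quenched GB119 gives only weak A, but it may miss cathepsin B. The supporting evidence is qualitative and covers one probe family, so measure A in these canine cultures instead of assuming its size.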